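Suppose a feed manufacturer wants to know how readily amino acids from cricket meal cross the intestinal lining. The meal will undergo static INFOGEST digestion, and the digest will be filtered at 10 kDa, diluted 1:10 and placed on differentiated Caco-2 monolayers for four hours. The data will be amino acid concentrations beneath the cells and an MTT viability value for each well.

Amino acids reach the lower chamber by absorption or by leakage. Food digests prepared this way lower transepithelial electrical resistance (TEER) within 2–4 hours, usually with acceptable MTT values, so leakage could pass for absorption. Expect this with cricket meal, but test it on your cells, since results differ between laboratories. Filter at 3 kDa, dilute 1:10 and confirm amino acid recovery. Divide midway and final TEER by each well's starting value, then by the corresponding medium-only ratio. Measure transport only when both results and viability reach 80% of control.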